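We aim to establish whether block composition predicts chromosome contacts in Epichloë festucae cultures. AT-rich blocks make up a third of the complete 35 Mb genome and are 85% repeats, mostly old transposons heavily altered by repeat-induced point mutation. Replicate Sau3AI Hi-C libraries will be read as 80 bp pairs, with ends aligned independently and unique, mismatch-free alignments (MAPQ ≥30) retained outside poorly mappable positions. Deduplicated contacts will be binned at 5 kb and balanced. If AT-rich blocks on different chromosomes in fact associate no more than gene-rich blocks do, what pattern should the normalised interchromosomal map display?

The normalised interchromosomal map should be essentially flat with respect to block composition. AT-rich pairs, gene-rich pairs and mixed pairs should all have mean observed-to-expected contacts near one, with no checkerboard following the block boundaries.

With 85% repeats in the AT-rich blocks, we considered whether reads assigned to the wrong transposon copy could turn local contacts into apparent interchromosomal ones. That would require copies that are nearly identical over 80 bp. Repeat-induced point mutation scatters different C-to-T changes through each copy, so these old elements are usually distinguishable at many positions per read. The assembly is complete, so a read's true source is available to the aligner. To be misplaced and retained, a read would have to match the wrong copy perfectly and clearly better than its own. Copies that remain identical fail the uniqueness, MAPQ and mappability filters. Mismapping should therefore be far too rare to create block-wide enrichment.

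AT-rich bins will yield fewer reads, because of filtering and sparser GATC sites. Balancing corrects these differences in coverage, leaving such bins noisier, with some masked, but not systematically enriched. We will accordingly compare averages over block pairs in each replicate.

Similar averages across the classes will mean that composition does not predict interchromosomal contact. A reproducible excess between AT-rich blocks will be read as real preferential association.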